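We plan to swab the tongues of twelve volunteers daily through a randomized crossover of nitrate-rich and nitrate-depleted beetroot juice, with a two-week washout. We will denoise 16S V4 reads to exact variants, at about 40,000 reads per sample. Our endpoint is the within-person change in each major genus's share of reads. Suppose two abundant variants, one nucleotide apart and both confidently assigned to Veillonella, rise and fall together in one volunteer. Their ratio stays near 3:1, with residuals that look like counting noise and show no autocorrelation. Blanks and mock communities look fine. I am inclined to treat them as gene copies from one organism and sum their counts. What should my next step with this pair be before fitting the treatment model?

The two variants differ by one nucleotide, share a confident Veillonella assignment and hold a 3:1 ratio within one volunteer. Reads count amplified gene copies, and Veillonella typically carries about four ribosomal operons, so three copies of one version and one of the other would produce this pattern naturally.

Other sources could give a similar signal. A systematic sequencing error would track its parent, but a quarter of the combined reads is implausibly high for that, especially with clean mock communities. Even then, the reads would have come from Veillonella. Reagent contamination fits poorly with abundant variants in one person and clean blanks. Two coexisting strains could also move together, although I would expect their ratio to wander over days, leaving extra scatter or autocorrelation. Neither appears.

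What matters is whether the remaining ambiguity can reach the endpoint. The genus share is the sum of all Veillonella reads divided by the sample total. Whether these variants come from one genome or two, both enter the same numerator, and the result is identical. Isolating strains or sequencing longer fragments could settle their origin, but could not change this calculation.

Copy number does make read share differ from cell share. However, the endpoint is explicitly a share of reads, compared within each person, so dividing this pair by four would only make it inconsistent with everything else. A rise in another genus could also lower the Veillonella share without any loss of cells, but that concerns the wording of the eventual result and has no bearing on merging.

I would sum both variants into the Veillonella total with every other variant assigned to that genus, as part of the ordinary aggregation, and go on to fit the treatment model. The pair needs no further investigation. A single organism is the likely explanation, though unproven, and I am very sure that the genus-level treatment estimate does not depend on it.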